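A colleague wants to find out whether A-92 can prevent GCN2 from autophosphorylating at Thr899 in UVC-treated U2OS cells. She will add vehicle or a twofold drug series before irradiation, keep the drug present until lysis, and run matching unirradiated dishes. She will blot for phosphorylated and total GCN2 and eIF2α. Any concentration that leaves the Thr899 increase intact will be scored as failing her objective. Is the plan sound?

Her endpoint is autophosphorylation itself, and that settles which band should decide. Trouble arises when Thr899 stands in for signalling further downstream. In irradiated U2OS cells, A-92 can abolish the phospho-eIF2α increase while leaving much of the Thr899 signal, so someone who wants only to stop that increase may use too much drug. Laboratories have had differing results with this, and her paired blots will let her check it in her own cultures.

She is making no such substitution, however. A dose that leaves the Thr899 increase intact has not prevented it, regardless of what happens to eIF2α.

She should divide phospho-Thr899 by total GCN2 in each lane, subtract the matching unirradiated value, and compare the increase at each dose with the increase in vehicle. If no concentration reduces it, the right conclusion is that A-92 did not block Thr899 phosphorylation over that range and schedule. The plan should go ahead with its scoring rule unchanged.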